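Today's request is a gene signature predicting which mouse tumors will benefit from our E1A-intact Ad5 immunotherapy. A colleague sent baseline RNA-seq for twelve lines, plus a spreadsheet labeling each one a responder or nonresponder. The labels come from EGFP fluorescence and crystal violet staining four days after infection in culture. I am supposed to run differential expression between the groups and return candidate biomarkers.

The labels matter more than my choice of statistics. A mouse line can stay dark and alive while expressing E1A and raising MHC I and CD80, and its tumors may respond through T cells. With these labels, I could build a signature of reporter expression and lysis that misclassifies useful models.

I will mark the nonresponders as unresolved and request infections at 0, 10, 100 and 1,000 PFU per cell, with E1A immunoblots on days one and two. We need a permissive human control, an immediate wash for carryover, and RT-qPCR with a no-reverse-transcriptase control for doubtful bands. Every line producing E1A remains a candidate. Exclusion requires a negative top dose in a working assay.

Next I want MHC I and CD80 on all live cells at roughly 100 PFU per cell, expressed as treated over mock background-subtracted medians from three independent experiments.

I cannot simply rename E1A-positive lines responders, because that link has little evidence behind it. Final labels must come from treating immunocompetent mice, and then I can fit the signature.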